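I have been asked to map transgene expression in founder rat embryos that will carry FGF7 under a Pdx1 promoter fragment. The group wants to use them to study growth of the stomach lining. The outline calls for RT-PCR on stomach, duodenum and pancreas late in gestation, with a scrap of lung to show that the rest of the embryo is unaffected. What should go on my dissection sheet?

First, I must test every lung lobe separately, in several founders, as a possible source of FGF7. In mouse embryos, the roughly 4.5 kb Pdx1 promoter driving FGF10 is active in lung and malforms it in about half of founders, sometimes in a single lobe. My species and cargo differ, so that is a reason to check, especially as lung responds to FGF7. One scrap could easily come from the wrong lobe.

To pick other organs, I'll try listing related ones that respond to FGF7 and staining their buds for PDX1. Responsive organs stay in even if unstained, because staining would miss a leaky fragment.

Each subdivision gets transgene-specific RT-PCR at an early and a late stage before birth, alongside no-RT reactions and matching tissue from nontransgenic littermates. I'll count any positive organ as exposed and locate its signal by in situ hybridization. Negatives at both stages will mean no detectable local production, although secreted FGF7 could still arrive from elsewhere.

The sheet will have one row per lobe, and littermates will supply the negatives.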